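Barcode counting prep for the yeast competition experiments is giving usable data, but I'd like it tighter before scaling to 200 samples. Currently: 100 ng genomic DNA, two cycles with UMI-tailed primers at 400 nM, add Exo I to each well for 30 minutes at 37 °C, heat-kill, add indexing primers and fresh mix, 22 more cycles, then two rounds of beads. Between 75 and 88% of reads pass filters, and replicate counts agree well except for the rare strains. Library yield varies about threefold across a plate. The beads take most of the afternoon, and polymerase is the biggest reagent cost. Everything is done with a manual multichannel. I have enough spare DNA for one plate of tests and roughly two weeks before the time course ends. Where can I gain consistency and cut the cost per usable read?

Pool after indexing and bead-clean the pool, which saves most of your afternoon.

- Even out yields by quantifying with a dsDNA dye and pooling in three or four volume bins. Dimers inflate readings, so spot-check on a gel.
- Test half-volume reactions to halve polymerase cost, keeping 100 ng DNA.
- Try 200 nM UMI primers, and add Exo I as a diluted master mix in a comfortably pipetted volume.
- Check reads per UMI for rare strains. Near one, sequence deeper. If it is already several, you need more input or better capture.

Use the plate for eight samples in triplicate under four conditions: current, half volume, lower primer and both. Choose the cheapest that preserves unique UMIs and pass rate, then use it for all 200.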